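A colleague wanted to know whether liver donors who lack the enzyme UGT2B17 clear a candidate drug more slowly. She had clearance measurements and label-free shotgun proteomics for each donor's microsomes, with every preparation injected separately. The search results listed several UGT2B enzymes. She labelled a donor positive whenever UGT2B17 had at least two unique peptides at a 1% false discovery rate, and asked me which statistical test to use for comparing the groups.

The donor labels need checking before any test. In a family this similar, people lacking the gene can still yield several "unique" peptides, so her positive group may include negatives that dilute the clearance difference. Requiring zero peptides could leave her with no negative group at all.

She should keep the peptides matching only UGT2B17 and map them onto the mature protein. The residues they cover in any donor form the scorable region. For each donor, she should plot the percentage of that region covered against the mean spectral count of a fixed, non-overlapping set of these peptides spanning it.

If two groups appear, the cutoffs belong in the gap. Nearly full coverage with strong signal throughout means present, while patchy coverage with trace signal means probably absent. Other donors stay unresolved. Repeating this for UGT2B7, which should be abundant in everyone, will expose poor runs.

Because the error rates of this scoring are unknown, she should genotype representative donors before comparing clearance. If the points form a continuum, she should relate clearance to abundance instead.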